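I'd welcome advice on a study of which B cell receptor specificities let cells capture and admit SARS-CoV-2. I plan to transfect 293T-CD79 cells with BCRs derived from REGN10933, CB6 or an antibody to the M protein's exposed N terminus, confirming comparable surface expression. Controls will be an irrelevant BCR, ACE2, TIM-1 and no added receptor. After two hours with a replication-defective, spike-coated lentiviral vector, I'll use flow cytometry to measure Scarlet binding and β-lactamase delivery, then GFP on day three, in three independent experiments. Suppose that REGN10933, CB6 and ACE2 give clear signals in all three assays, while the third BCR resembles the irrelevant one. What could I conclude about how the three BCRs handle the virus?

I first need to ask what each receptor can find on the particle. REGN10933 and CB6 recognise spike's receptor-binding domain, which is present. The third BCR recognises M, which is abundant in the SARS-CoV-2 envelope but absent from a lentiviral vector coated only with spike. That receptor has nothing to bind, so it would resemble the irrelevant BCR whether or not it could capture real virus. Comparable surface expression doesn't resolve this, and neither ACE2 nor TIM-1, which binds envelope phosphatidylserine, tests for M.

For the two positive BCRs, I wonder whether captured particles could merely look as though they had entered. Scarlet alone could mislead that way, but β-lactamase substrate cleavage reports access to the cytoplasm, and day-three GFP supports subsequent gene expression. Agreement among all three makes surface sticking an unlikely explanation.

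I also consider the small amount of endogenous ACE2 in 293T cells, since a BCR might concentrate particles for it to use. The irrelevant and no-receptor controls show that the signal depends on the specific BCR, so this wouldn't overturn the finding. It would matter only for a claim of complete ACE2 independence, which would need ACE2 blockade or knockout.

I would conclude that the REGN10933 and CB6 BCRs capture spike-pseudotyped particles and promote their entry and gene delivery in these cells, with authentic virus and real B cells still untested. I could conclude nothing about how the anti-M BCR handles SARS-CoV-2, because here it is effectively a second irrelevant control. To test it, I'd use non-replicating coronavirus-like particles with verified M incorporation and an accessible epitope, and confirm that the BCR binds its antigen. Only then could I distinguish failure to capture from capture without entry.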